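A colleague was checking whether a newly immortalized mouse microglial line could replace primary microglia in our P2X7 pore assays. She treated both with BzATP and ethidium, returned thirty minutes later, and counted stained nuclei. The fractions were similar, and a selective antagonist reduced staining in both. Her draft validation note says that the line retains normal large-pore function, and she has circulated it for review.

Counts like these arise as ethidium accumulates and binds nucleic acids until a cell looks positive. Prompt entry through the large pore and delayed entry through a more restrictive route can finish at the same count. The antagonist ties staining to P2X7, but does not show that larger molecules pass.

Before approving the note, I would add TO-PRO-3, which is larger and should also cross a canonical pore. Test each dye in both cultures with vehicle, BzATP, and BzATP plus antagonist. Follow the whole incubation at 37°C and stable pH, imaging every few seconds. Set each cutoff three standard deviations above the vehicle mean, disregard detaching cells, and tabulate onset alongside the stained fraction.

Her pore claim is supported if the line shows antagonist-sensitive uptake of both dyes. If only the primary cells take up TO-PRO-3, despite stronger stimulation, the line should not replace them. Splice-junction PCR and an antibody that does not need the C-terminus could then reveal truncated receptors, though their connection to restricted uptake is correlational and rests on little evidence.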